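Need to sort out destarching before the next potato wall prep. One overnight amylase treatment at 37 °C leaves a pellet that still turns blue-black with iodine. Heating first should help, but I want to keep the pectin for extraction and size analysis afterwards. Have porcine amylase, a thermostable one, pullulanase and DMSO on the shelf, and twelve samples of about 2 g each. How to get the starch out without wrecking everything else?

I'd gelatinise briefly at 70 °C and pH 5, then digest cool with porcine amylase and pullulanase. Raw potato granules resist amylase but swell at around 60 to 70 °C. Pectin is cleaved by beta-elimination when hot, especially near neutral pH or above, so a short, mildly acidic heating step does little harm.

Grind thoroughly, since intact cells shelter starch, and inactivate native enzymes in hot 80% ethanol if your prep doesn't already. Assuming 2 g dry, suspend each sample in 100 mL of preheated 10 mM sodium acetate, pH 5, and hold at 70 °C for 10 to 15 minutes. Cool promptly to 37 °C without chilling, which encourages resistant starch. Adjust to pH 6.5 with MES or MOPS, and add 10 mM NaCl and 1 mM calcium chloride. Start with roughly 500 U amylase and 20 U pullulanase per gram, mix for four hours, then add fresh enzyme and continue overnight with a preservative.

Some pectin will dissolve, so keep the liquid. Either add ethanol to 70% and wash the pellet repeatedly with the same, or dialyse the supernatant and retain it as your water-soluble pectin. I'd dialyse, since ethanol also brings down larger dextrins. Check that fraction for glucose before interpreting its size profile.

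Stain a little pellet with iodine under the microscope. Blue inside closed cells calls for more grinding, while blue outside calls for another heating and digestion. If two rounds fail, stir overnight in 90% DMSO at room temperature, wash and redigest, accepting some loss of wall polysaccharide. The thermostable amylase is useful during the 70 °C step if the paste is too thick, provided it tolerates pH 5, but avoid the usual near-boiling incubation.

Try one spare sample before committing all twelve. Take some commercial pectin through the same treatment and compare its size before and after, which will reveal backbone damage from either heat or contaminating enzymes.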